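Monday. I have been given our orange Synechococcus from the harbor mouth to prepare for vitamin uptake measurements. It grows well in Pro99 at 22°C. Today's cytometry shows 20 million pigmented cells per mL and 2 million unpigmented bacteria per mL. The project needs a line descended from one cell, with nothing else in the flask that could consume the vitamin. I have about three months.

A lone Synechococcus cell often needs heterotrophs, but their help is chemical and can cross a membrane. Liquid dilution would remove that help. Pour plates would keep it, but probably let bacteria swim into my colonies.

So I'll make 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate, adding 100,000 live Alteromonas per mL at 35°C. Just before spotting, I'll cover the set gel with a 0.2 µm polyethersulfone filter.

Drops of 10 µL at 125 cells/mL give a mean input of λ = 1.25. With 0.1 contaminants per cyanobacterium, independently dispersed, exp(−0.125), or 88%, should start clean. I must dry them completely, for 30–60 minutes in the laminar flow hood, or contaminants will swim and multiply.

After four to six weeks sealed under the usual light, full recovery would mean about 1.25 colonies per spot, with exp(−λ), or 29%, of spots empty. Far fewer colonies would leave single-cell origin uncertain. I'll pick many, keeping those that leave marine broth clear for three days and show no unpigmented SYBR-stained cells, then retest after scale-up.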